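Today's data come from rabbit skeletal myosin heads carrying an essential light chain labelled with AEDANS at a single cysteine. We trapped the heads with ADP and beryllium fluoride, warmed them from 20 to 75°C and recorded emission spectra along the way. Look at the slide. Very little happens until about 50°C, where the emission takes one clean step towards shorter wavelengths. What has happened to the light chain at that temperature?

You may say that blue means buried, since release should expose the dye. But a free light chain provides its own surroundings for AEDANS, and it can emit about 5 nm bluer than a bound one. So record free and bound labelled chain before heating, then heat the free chain alone. If it starts bluer and shows no step itself, our step most likely reports release from the heavy chain as the regulatory domain melts. Let the free subunit tell you what release looks like, because direction alone cannot.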